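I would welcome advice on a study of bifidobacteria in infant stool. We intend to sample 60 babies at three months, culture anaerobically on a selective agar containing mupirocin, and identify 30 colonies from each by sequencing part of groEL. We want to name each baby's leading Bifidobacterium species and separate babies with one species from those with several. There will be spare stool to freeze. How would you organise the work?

Start by finding out whether your colonies represent the stool. With Campylobacter from the chicken gut, dozens of picks often overlook abundant types that are growing on the very same plate. Even a unanimous set can belong to a type with only about a fifth of the direct sequencing reads. I cannot say how strongly this applies to bifidobacteria on your agar, but both of your outcomes would be vulnerable, so I would run this pilot.

1. Choose about five stools, preferably including some likely to be mixed. Homogenise and divide each one.
2. Bead-beat one portion and dilute its DNA 1:10 to reduce inhibitors. Amplify your groEL region in triplicate with a high-fidelity polymerase, using primers that cover the expected species, and deep-sequence it.
3. Culture the other portion as planned and identify 30 colonies. Then wash off everything on the plate and deep-sequence the same region from that suspension.
4. Drop chimeras, sequences with stop codons and variants seen ten times or fewer across the dataset. Bring the libraries to the same depth.
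5. For each abundant species, take its fraction p in the stool reads and calculate (1 − p)^30, the chance that random picks would miss it. At 20%, this is roughly one in a thousand.
6. Look for any missed species in the plate wash. If it is there, it grew and went unpicked. Use the wash to establish what grows, and the stool reads to estimate abundance, as the two sets of proportions need not agree.

If abundant species are missed more often than the calculation permits, sequence all 60 stools directly and pick colonies only for your isolate collection. If the methods agree, picks are reasonable for naming the leading species. Thirty identical results should still be written up as one species detected among 30 colonies, since a less common companion can easily escape.

As you also want to classify mixed carriage, freeze an aliquot from every baby and budget for direct sequencing of the full set.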